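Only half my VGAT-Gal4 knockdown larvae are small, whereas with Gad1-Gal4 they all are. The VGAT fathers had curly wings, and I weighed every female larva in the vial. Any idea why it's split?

Your VGAT fathers are almost certainly VGAT-Gal4/CyO, so only half their offspring inherit the driver. The rest get the balancer, carry the RNAi without Gal4 and grow normally. Curly only shows in adult wings, so you would have weighed both genotypes together. The Gad1 fathers were presumably homozygous.

The quickest check is to sort the remaining larvae into small and normal groups and let them eclose in separate vials. The normal ones should emerge curly and the small ones straight-winged. Keep them at 25°C, since Curly is harder to score after cool rearing. If the knockdown kills pupae, you will get mostly curly adults, which fits the same explanation.

For the next cross, look for straight-winged males in the driver stock. They should be homozygous, so all their offspring will inherit Gal4. If there are none, rebalance over a CyO carrying Dfd-YFP or Act-GFP and weigh only nonfluorescent larvae. You needn't wait for a stable stock: cross to the fluorescent balancer line and use sons carrying the driver over the marked balancer as fathers. Without a fluorescence scope, you can photograph pupae individually for volume and score their wings at eclosion. Avoid Tubby-marked balancers, which change body shape and make siblings useless for size comparisons.

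Repeat the measurement rather than keeping just the small half of this dataset, because selecting by size biases the result. Use a four-hour egg collection, 30 to 50 larvae per vial and at least three vials per genotype. Sort them early so that normal siblings don't outcompete the knockdowns, and include driver-only and RNAi-only controls, since CyO can itself affect growth. Record pupariation time too, as a light larva may simply be delayed.

If size turns out not to track with Curly, check the RNAi stock for a floating balancer and repeat with fresh virgins in single-pair crosses.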